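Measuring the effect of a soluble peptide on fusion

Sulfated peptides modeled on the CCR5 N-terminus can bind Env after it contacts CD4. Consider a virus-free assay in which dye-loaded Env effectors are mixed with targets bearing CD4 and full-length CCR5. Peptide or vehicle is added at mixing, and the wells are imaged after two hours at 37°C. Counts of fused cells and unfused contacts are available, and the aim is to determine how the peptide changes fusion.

When a peptide substitutes for a deleted CCR5 N-terminus, receptor engagement appears slow and peptide-dependent, so direct coculture can understate rescue. That case calls for peptide throughout a two-hour hold near 27°C before warming. These targets, however, carry full-length CCR5, which supplies its own N-terminus. No peptide-dependent assembly is needed, and direct coculture is appropriate. For each well, divide fused cells by the sum of fused cells and unfused targets touching an effector. Average the replicates, and report the peptide value as a percentage of the vehicle value.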